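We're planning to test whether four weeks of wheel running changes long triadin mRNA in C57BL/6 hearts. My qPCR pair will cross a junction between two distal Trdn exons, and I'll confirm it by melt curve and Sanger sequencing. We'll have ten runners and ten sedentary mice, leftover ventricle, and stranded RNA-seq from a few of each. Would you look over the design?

Your pair can pass both checks and still overestimate the long mRNA. Mouse heart makes another sense transcript, which starts beside the Trdn-as promoter inside the gene and splices onto the distal exons. It has no open reading frame, but its amplicon is identical to yours. The size of the excess isn't established, so you can't subtract it.

I would work in this order.

1. Mark the short isoform's final exon, and find the promoter from cardiac open chromatin, H3K4me3 and H3K27ac tracks.
2. In both groups' stranded reads, look there for a sense first exon with splices leaving it and none arriving.
3. If you see it, blot the leftover ventricle to learn which triadin is made.
4. Try a forward primer upstream of the promoter and a reverse in a downstream exon the short form lacks. Avoid confining the pair to exons 8–9, where polymerase pauses and you might count prematurely ended RNAs.
5. Test it on tissue making long triadin and on heart with the internal transcript but no long protein.

Compare runners with controls once the pair tells those samples apart.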